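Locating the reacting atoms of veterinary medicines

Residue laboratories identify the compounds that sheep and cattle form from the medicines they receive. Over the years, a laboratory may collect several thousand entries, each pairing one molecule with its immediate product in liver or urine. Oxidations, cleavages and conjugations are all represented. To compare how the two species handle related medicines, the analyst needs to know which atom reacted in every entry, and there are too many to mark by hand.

The most consequential early decision is how atoms are matched. Begin with maximum common substructure (MCS) alignment. Residue entries leave out co-reactants, and RXNMapper may assign a medicine's own atoms to a newly attached group, creating false bond changes. This is the likely, though unquantified, reason to expect about half its raw labels to be exact, against about two thirds with MCS or LocalMapper. The ranking has been established only narrowly and should not be carried over to balanced synthetic reactions.

Next, convert the alignment into the position where reaction begins.

1. Remove multistep entries, simultaneous transformations and chiral inversions. Standardise charges and tautomers, count heavy atoms and test subgraph containment.
2. Identify glutathione conjugates early, as their bond orders may differ, and mark the atom bonded to the incoming sulfur. For other larger products containing the substrate, mark atoms that acquire a neighbour. Carnitine conjugation takes the carboxyl carbon.
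3. For smaller products contained in the substrate, mark the carbon leaving at the cut. If a heteroatom leaves, mark the neighbour that stays. Hydrolysed esters take the carbonyl carbon, or the phosphorus or sulfur if inorganic.
4. Class the remainder as complex. Mark the halogen-bearing carbon in oxidative dehalogenation, and altered hydrogen counts or charges where skeletons coincide. Failing that, relax the MCS and mark altered environments. Epoxide hydrolysis takes both carbons, and lactone hydrolysis takes the carbonyl carbon.
5. Include symmetry-equivalent atoms and store the rule applied.

Finally, audit n = 1.96²p(1−p)/e² randomly chosen entries. An expected accuracy p of 0.9 and margin e of 0.05 require about 140. Report exact, partial and neighbour-only agreement separately for each mapper, since crediting any overlap can make RXNMapper appear best. Look through partial matches for original atoms placed in added groups. Direct additional review towards complex reactions, where the rules fail most often.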